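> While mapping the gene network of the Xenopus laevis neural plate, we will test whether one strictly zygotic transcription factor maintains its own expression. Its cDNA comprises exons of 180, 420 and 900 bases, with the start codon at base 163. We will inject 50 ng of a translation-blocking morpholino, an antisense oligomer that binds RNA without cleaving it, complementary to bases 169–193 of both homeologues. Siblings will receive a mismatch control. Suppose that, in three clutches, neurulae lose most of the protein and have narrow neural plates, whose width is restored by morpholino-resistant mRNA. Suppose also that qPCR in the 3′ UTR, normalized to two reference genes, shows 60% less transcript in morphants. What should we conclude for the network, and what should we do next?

Less protein followed by less transcript looks like positive feedback, but the morpholino binds the very RNA I am measuring. Could it lower that RNA directly?

It does not cleave, and a strictly zygotic gene has no maternal pool to confuse matters. So I check its position. Exon 1 ends at base 180, which puts twelve target bases in exon 1 and thirteen in exon 2. The full site exists only after splicing, which at first seems to rule out a splicing effect. Yet in the precursor, those first twelve bases lie right against the splice donor, overlapping where U1 binds. Fifty nanograms is about six picomoles, or several micromolar in an embryo of roughly a microlitre. At that concentration a partial match might obstruct the donor, causing intron retention or cryptic splicing followed by decay. That is only a risk, but it would lower both protein and transcript without any feedback. Blocking translation could also change the mature message's stability.

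Do the controls exclude this? The mismatch oligomer would probably lose these activities along with the intended one. Restored plate width shows that the shape defect comes from losing the protein, however that loss occurs. A narrower plate could also simply contain fewer expressing cells, which reference genes would not correct.

Intronic qPCR is tempting, but retention could distort that too. The rescue embryos offer a cleaner distinction, because they have the protein back while the morpholino remains. Feedback predicts that endogenous transcript recovers, whereas direct damage to the RNA predicts that it stays low. Recovery through a larger plate alone would widen the expression domain without strengthening the signal per cell.

I am fairly confident that the factor is needed for normal plate width, but I would leave the self-activating arrow out for now. Next I would compare control, morphant and rescued siblings by quantitative in situ hybridization, probing endogenous 3′ UTR sequence absent from the rescue mRNA. If signal per neural plate cell recovers, I would add the arrow, marked as possibly indirect.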